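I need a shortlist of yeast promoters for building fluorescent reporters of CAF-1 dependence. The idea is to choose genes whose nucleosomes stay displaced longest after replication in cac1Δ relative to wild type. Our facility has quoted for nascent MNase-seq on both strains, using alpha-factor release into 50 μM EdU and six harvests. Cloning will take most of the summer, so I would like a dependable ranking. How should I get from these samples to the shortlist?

Your ranking depends most on replacing the EdU step. That dose is tolerated by wild type but can cause checkpoint activation and a severely impaired S phase in cac1Δ. Genes could then top your list because their chromatin responds to stress, or because the mutant copied them more recently. Delaying its harvests leaves the stress in place.

Ask for an isotope density shift on both strains, which marks replication without changing DNA chemistry.

1. Culture cells at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until labelling is uniform.
2. Give alpha factor for 90 minutes, filter and wash, then give it for another 60 in light rich medium.
3. Wash into light medium at 23°C with no EdU. Fix around 33 minutes, about every five through 60, and at 80, as replication timing requires.
4. Prepare purified MNase fragments and mix them into CsCl solution (1.4 g per gram of Tris-EDTA).
5. Centrifuge in a vertical rotor at 65,000, 50,000 and 28,000 rpm for 50, 18 and 3.5 hours, respectively.
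6. Split each gradient into about 20 fractions. Dialyse and sequence both new heavy-light and unreplicated heavy-heavy DNA.
7. Verify similar early spreading from origins. Estimate age as d/1.6 minutes, where d is the one-sided distance in kilobases enclosing half the heavy-light reads at isolated origins.

For each well-covered gene, measure promoter-aligned peak displacement between fractions. Favour genes where the mutant's excess displacement persists at comparable DNA ages and across replicates, and check dinucleosome lengths. Spacing typically widens by only about 5 bp and enrichment is around sixfold, so treat close ranks as ties. Differences confined to the first five minutes will be invisible.

If the facility suggests less EdU or a pulse-chase, neither is validated. The sensitivity itself is only qualitatively described, so request S-phase and checkpoint measurements with and without label first.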